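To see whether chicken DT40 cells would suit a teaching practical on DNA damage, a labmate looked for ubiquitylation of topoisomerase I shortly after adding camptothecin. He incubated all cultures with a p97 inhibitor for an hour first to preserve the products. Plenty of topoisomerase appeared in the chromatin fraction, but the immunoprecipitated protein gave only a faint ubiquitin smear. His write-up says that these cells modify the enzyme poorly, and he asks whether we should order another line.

A smear reflects ubiquitin attached after the stimulus, plus what was already there, minus what has been cleared. Blocking p97 slows clearance, but an hour's head start probably also traps the ubiquitin needed for new attachment. Topoisomerase could thus pile up on chromatin with little modification, even in a suitable line. Switching to MG132 carries the same risk.

Before ordering anything, he should repeat a short camptothecin time course without either inhibitor, using denaturing lysis and nuclease digestion. At the peak, he should compare vehicle with his original pretreatment, each with and without camptothecin. He can also try adding inhibitor together with camptothecin, an unvalidated option worth keeping only if it improves on vehicle.

For each lane, he should divide ubiquitin by recovered topoisomerase and scale to unstimulated vehicle. Reduced free ubiquitin, together with weaker modification of another induced substrate, would support depletion.

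This suppression is known from human UV responses and is not seen consistently across labs, so his own comparison must decide whether it applies here.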